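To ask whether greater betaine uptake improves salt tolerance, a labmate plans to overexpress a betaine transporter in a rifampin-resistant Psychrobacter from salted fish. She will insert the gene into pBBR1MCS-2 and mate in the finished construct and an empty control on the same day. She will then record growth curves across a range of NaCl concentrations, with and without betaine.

Cloning first and mating afterward is customary, but it commits her to a backbone that her isolate may not support. Despite working widely elsewhere, pBBR1MCS-2 doesn't take hold in some Psychrobacter strains. This is known only from scattered experience, which isn't uniform across labs, and strain D2 takes the vector without modification.

She should bring her empty-vector mating forward, ahead of any cloning. If pPS-BR, a shuttle with a native Psychrobacter replicon, is within easy reach, it belongs in the same run. Triparental mating and selection take about six days at 22 °C, using LB with kanamycin at 20 µg/ml and rifampin at 50 µg/ml for the final plates. Controls without donor or without recipient must remain empty, and verified Psychrobacter colonies must yield the plasmid.

The growth curves also need kanamycin for all plasmid-bearing strains, since plasmid loss could hide a benefit from the transporter. How well pPS-BR persists unselected remains an open question.

Two failures would call for checking transfer with a permissive host, then selection and restriction. If her original vector works, she should proceed with it. If the shuttle alone works, the transporter should go into the shuttle.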